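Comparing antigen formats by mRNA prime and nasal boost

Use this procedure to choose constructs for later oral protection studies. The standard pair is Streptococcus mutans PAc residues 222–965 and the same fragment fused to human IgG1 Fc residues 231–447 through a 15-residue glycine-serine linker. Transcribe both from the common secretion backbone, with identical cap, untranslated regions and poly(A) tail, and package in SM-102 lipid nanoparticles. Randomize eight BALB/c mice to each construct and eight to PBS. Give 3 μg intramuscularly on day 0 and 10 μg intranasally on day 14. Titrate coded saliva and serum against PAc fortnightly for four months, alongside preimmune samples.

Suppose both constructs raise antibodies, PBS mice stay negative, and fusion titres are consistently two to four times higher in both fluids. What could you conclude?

You could conclude that, under this regimen, the fusion construct raises stronger serum and salivary antibody responses to PAc than the fragment alone. It is the better candidate for the oral protection studies.

The constructs share their backbone, packaging and schedule, so the coding sequence is the relevant difference. Randomization and coded samples guard against bias, while the preimmune samples and negative PBS group tie the antibodies to vaccination. A twofold difference at one sampling might be a single dilution step of noise, but a two- to fourfold advantage sustained in both fluids, with eight mice per group, is much more persuasive. Report geometric mean titres with confidence intervals, treating successive samples from each mouse as repeated measures.

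Human Fc is foreign to mice, so could antibodies against it be inflating the fusion titres? They will probably form, but to register they would need Fc in the assay antigen, and these samples are titrated against PAc. Any extra T-cell help from the foreign sequence would produce real anti-PAc antibody, which is what you are ranking.

The advantage could also come from better secretion, longer antigen persistence or Fc receptor-mediated uptake, and you do not need to distinguish these to choose a construct. Advance the fusion, keeping the unfused fragment as a comparator, and test whether the higher titres reduce colonization and caries.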